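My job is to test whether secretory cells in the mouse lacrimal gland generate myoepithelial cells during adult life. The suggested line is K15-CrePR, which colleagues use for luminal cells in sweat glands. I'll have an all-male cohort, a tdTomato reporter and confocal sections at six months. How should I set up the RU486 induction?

RU486 disrupts pregnancy, but that can't trouble a cohort of males.

What matters more is that I'm borrowing a marker's reputation from another setting, where fewer populations may share it. CD4 is absent from mouse B cells but present on many in rat spleen, so borrowed panels overcount T cells.

If lacrimal myoepithelium uses the K15 promoter, I'd mistake directly marked cells for secretory descendants. That is only a suspicion, and I don't know that the driver labels my target at all.

Even in sweat glands, where reports are mixed, selectivity appears to depend on age. Induction on postnatal days 5–9 can be luminal-only, while two adult days can mark both layers. That window may not transfer, so I'll pilot both ages with vehicle controls, staining soon afterwards for K8 and smooth muscle actin. If either age marks only secretory cells, sparing ducts (which also carry K8) and myoepithelium, and that still holds at a young-adult baseline, I'll use it and age the mice. If neither age does, I'll validate another driver.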